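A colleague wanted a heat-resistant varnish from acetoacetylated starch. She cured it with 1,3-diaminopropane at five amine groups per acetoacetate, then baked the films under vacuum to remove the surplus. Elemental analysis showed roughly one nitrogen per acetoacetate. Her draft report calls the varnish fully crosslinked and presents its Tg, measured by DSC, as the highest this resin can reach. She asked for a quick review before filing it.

Nitrogen analysis counts retained diamine whether or not it bridges chains. Excess 1,3-diaminopropane often attaches at one end, and its free end can apparently attack its own enamine. The resulting six-membered aminal links nothing and survives vacuum baking. Tg therefore peaks near stoichiometry and then falls, whereas longer diamines give a plateau. Her value is probably below the maximum. She should prepare films at 1.0–1.2 amines per acetoacetate, add closely spaced feeds up to 2.5, and run a long diamine alongside. The mechanism is unproven in starch, so she should also compare swelling.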